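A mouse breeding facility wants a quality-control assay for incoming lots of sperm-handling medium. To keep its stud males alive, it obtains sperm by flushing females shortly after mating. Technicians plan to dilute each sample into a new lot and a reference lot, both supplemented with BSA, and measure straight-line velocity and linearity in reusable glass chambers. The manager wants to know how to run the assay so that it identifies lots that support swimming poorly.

The standard approach is to trust BSA to prevent adhesion and average every motile track, but this fails with ejaculated mouse sperm. When they are fresh, something like three in four adhere to glass by the head despite the albumin.

**1. How could that cause a good lot to fail?**

An anchored cell still beats, so software can accept it while recording almost no progress. Measured mean straight-line velocity is near (1 − f) times that of free cells, with f being the share anchored throughout. A lot in which half stay anchored would appear to support only half the true speed. Dropping those cells risks judging the lot on an unusual few, and even a two-hour wait leaves many stuck.

**2. How should the facility prepare and qualify its chambers?**

Technicians should immerse clean, warm slides and coverslips in molten 0.5–1% agarose made in water, then drain and dry them. They join the pieces, thin films inward, over spacers of about 100 µm, rehydrate with medium at 37°C and pour off the surplus.

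Everything then depends on qualifying this candidate surface with fresh ejaculate. Epididymal sperm adhere too rarely to reveal a bad coating. Staff divide one sample between treated and untreated chambers, watch the footage and tally motile cells as free, intermittently tethered or continuously tethered. A surface passes at roughly 10% tethering or less with flagellar activity intact. Persistent tethering calls for checking film coverage or trying poly-HEMA. Plastic and commercial chambers need the same check, since their performance is uncertain.

**3. How should each lot be assessed?**

Staff film both lots at a brief, standardized time after mating and flushing, because stickiness drifts. They calculate velocity and linearity from untethered tracks and log the tethered share for each male in each lot. Where those shares differ, they check whether including tethered tracks would reverse the verdict.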